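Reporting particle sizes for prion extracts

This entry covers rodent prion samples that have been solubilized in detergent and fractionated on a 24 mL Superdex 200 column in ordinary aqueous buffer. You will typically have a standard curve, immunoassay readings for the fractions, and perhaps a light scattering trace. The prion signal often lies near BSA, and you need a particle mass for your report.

Do not assign that mass without sedimentation. Large prions can elute late, probably because the matrix holds them until micelles release them. Protease-resistant particles in late-disease brain are mostly multimers, with estimates ranging from hundreds of kilodaltons to megadaltons. Small oligomers may dominate early-infection or freshly amplified material. Outside results are mixed, so check every preparation.

1. Assay from ahead of the void to well beyond the micelles, so that nothing is missed. Mark tubes only with elution volumes, because their order may not reflect size.
2. Inject a matched detergent blank. A scattering peak that it reproduces cannot be assigned to protein. Estimate micelle concentration as (total detergent − critical micelle concentration) / aggregation number. Micelles may exceed protein particles ten thousandfold.
3. Rerun with the solubilizing detergents in the buffer. A move from about 13–16 mL to 9–13 mL points to adsorption, so do not assume reassembly.
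4. Perform the decisive test by running load and peak on sucrose or iodixanol velocity gradients with monomer and size standards. Include one with detergent. Match sample density to the gradient top to prevent concentration and reaggregation at an interface. Only slowly sedimenting material supports a small-oligomer label.
5. Compare fractions before and after a 300 kDa filter. Heavy losses favor large particles but are not proof, because membranes adsorb protein.
6. To approximate mass, centrifuge samples and standards without gradients at several forces, keeping time constant. Find the force at which the upper supernatant has half the concentration of the lower. Extrapolate from the standards' fit of log mass against log force. Elongated shape and bound lipid probably cause an underestimate.
7. Report source, disease stage and standards, since each affects the answer. When methods conflict, give the sedimentation bound. Without these checks, write "size undetermined", and add "probably large multimers" only for protease-resistant, late-disease brain material.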